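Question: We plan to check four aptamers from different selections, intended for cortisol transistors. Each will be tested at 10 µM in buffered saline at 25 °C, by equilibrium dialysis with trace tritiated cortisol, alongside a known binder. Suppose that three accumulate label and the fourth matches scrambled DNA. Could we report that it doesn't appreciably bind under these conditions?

Best answer: Several unrelated candidates sharing one setting can produce a false negative, if that setting happens to hide one's response. On a transistor, a cortisol aptamer can be silent at 25 °C while still binding, probably because it already has its bound shape and scarcely refolds.

That disguise requires a readout that depends on a change of shape. Dialysis counts the extra cortisol held on the DNA's side of the membrane, whether or not anything refolds. Your claim also covers only the conditions tested.

So yes, read the result as usual. Subtract the buffer chamber's counts from the DNA chamber's, compare with the scrambled control, and report no detectable binding at 25 °C in that buffer.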